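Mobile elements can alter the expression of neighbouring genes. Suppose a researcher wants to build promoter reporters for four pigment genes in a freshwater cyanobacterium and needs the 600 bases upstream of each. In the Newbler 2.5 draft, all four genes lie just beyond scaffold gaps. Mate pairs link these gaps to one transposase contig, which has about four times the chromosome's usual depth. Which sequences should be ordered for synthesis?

The reporters will be meaningful only if each junction is reconstructed correctly. The depth indicates that four copies were assembled as one, and such a contig may end in DNA adjoining just one copy. Retaining that tip everywhere could give three reporters part of another gene's promoter. Concatenation can also duplicate hundreds of overlapping bases, while insisting on complete end agreement would leave those three regions unresolved.

Compare the kilobase bordering each side of each gap with all contigs, using BLASTN on both strands. As working criteria, require more than 95% identity in the aligned portion and an E-value below 1e-10. Admit properly oriented matches that enter the gap despite an unmatched repeat tip, and extend until both sides connect. **Delete the conflicting tip and preserve the gene's own flank**, then form the consensus with each overlap represented once.

Acceptable tip length is unsettled, so check whether the removed sequence belongs beside another gap. Before extracting the 600 bases, verify mate spacing and polish each repeat copy with pairs anchored in unique DNA.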